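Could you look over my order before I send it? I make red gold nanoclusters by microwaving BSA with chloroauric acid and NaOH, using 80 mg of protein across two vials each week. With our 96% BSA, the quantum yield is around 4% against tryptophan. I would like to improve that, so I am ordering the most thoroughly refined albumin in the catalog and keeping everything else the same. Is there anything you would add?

Raising purity to at least 98% is your biggest gain, but check whether that product is also defatted. Removing albumin's bound fatty acids leaves the clusters slightly dimmer. Defatted protein does unfold more easily, yet alkali and heat unfold both forms to a similar extent. If you want to use the powder as supplied, order ≥98%, not defatted.

For the best yield, order the ≥98% defatted grade together with palmitic acid, and proceed as follows.

1. Dissolve the acid in ethanol at 15 mg/mL.
2. Calculate six equivalents as 6 × 80 mg × 256/66,400. That is 1.85 mg, or about 62 µL in each vial.
3. Pipette it in before the reaction or straight after. Either should lift the yield by roughly a quarter over the unsupplemented protein.
4. Support for this dose is narrow, so divide your first batch before dosing and try 0, 1, 2 and 6 equivalents with matched ethanol.
5. Read all portions against tryptophan on the same day, since aging can outweigh the gain.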